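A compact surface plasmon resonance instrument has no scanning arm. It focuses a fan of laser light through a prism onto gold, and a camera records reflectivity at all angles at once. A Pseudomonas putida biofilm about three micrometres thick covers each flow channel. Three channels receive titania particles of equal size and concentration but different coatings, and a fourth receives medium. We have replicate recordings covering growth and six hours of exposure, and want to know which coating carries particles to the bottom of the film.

The right readout follows from how the dip forms, whether a camera or a moving detector records it.

The plasmon field reaches only 300–400 nm above the gold. Resonance occurs when n_p sin θ = n_eff, where n_p is the prism index and n_eff is the plasmon's effective index. For small changes with sensitivity S,

Δθ ≈ S(Δn_particles + Δn_matrix).

Arriving particles make the first term positive, but loosening makes the second negative. Their sum can fall for about eight hours whether or not particles penetrate, so six hours of angle data cannot rank the coatings.

Depth depends on loss. With internal damping Γi and radiative damping Γr, the minimum reflectivity is approximately

R = [(Γi − Γr)/(Γi + Γr)]².

Particles scattering or absorbing near the gold increase Γi. Provided Γi is at least Γr, R rises. Uniformly replacing matrix with water changes loss little, so it does not cancel this signal. R is therefore the better early indicator.

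1. Fit each dip locally for θ and R, without normalising away its depth.
2. Check that both had levelled off by the injection time t₀.
3. Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), subtracting the medium channel's changes.
4. Rank coatings by the size and speed of a sustained ΔR rise beyond control and replicate variation.
5. Plot ΔR against Δθ. Upward movement suggests penetration even when the trace heads left.
6. Extend a run to 24–48 hours, when an angle above baseline would support accumulation.
7. Look for increased basal imaginary index in a Fresnel fit with basal and bulk layers, expecting poor fits for heterogeneous films.

The waveguide feature near total internal reflection is no substitute, since it can be faint and vanish in films this thin. Experimental support for this reasoning is narrow, and restructuring also adds scattering, so confirm depth by confocal imaging.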